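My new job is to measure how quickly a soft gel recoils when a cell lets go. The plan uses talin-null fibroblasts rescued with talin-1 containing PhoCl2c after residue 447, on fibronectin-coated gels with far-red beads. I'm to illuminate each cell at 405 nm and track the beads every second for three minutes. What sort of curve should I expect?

Before sketching one, I notice that time zero is defined by the lamp, while the event I need is a mechanical separation. If a switch releases late or never, any relaxation timed from its trigger reports on the switch. It's tempting to think that a taut molecule must spring apart, but that is an assumption.

For this insert it's a bad one. PhoCl2c, like PhoCl, fails to collapse cells when placed in talin, even under long exposures around 1,000 mW/cm². The reason is unknown. So I expect mostly stationary beads, perhaps with occasional movement where light damage makes an adhesion retract. Fitting that would make the gel look far more sluggish than it is.

I'll ask for two chains instead: the head fused to mCherry and AsLOV2, and Zdk2 and YPet fused to the rod. That noncovalent joint lasts about 170 seconds on average at 11 pN in darkness, yet opens under roughly 300 times less intense light. I want V416L, which rebinds about three times more slowly than wild type, so fewer links reform between pulses.

After confirming rescue in the dark, I'll give repeated 458 nm pulses near 3 mW/cm² and keep 488 nm off. Collapse should take tens of seconds, so I'll record head-rod separation alongside the beads and attribute only the lag behind the cell's release to the gel.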